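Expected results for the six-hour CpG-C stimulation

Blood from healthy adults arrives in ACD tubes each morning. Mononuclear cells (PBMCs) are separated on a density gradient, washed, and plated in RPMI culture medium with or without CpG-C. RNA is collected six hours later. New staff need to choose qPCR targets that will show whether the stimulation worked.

Predicting interferon from TLR9 biology is standard, but can mislead in short ACD whole-blood cultures, where oligonucleotides may give mainly IL-1/NF-κB responses while small molecules still induce interferon. This protocol uses washed PBMCs, so the standard prediction applies.

1. Measure IFIT1, ISG15, MX1, and RSAD2, because CpG-C induces interferon in PBMCs.

2. Count genes rising at least twofold over the same donor's untreated cells, since baselines differ.

3. Include IFN-α to confirm that the cells can respond.

4. Run a pilot if you ever move to whole blood, where published findings are inconsistent.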